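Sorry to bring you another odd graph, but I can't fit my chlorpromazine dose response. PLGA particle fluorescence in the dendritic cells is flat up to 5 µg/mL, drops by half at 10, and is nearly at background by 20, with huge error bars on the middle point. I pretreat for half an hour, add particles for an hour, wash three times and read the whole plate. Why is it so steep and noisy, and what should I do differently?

My best bet is that you're losing cells. Chlorpromazine at 10 to 20 µg/mL is roughly 30 to 60 µM, where it often becomes toxic, and dendritic cells tend to be loosely attached anyway. A whole-well reading can't distinguish less uptake from fewer cells, and wells on the verge of detaching lose different amounts with each wash, giving you that noisy midpoint. Near-background signal is also suspicious because these cells can take up PLGA by macropinocytosis and phagocytosis.

The quickest check is to repeat 0, 5, 10 and 20 µg/mL, photograph the wells before and after washing, and stain with Hoechst and a dead-cell dye that avoids your particle channel. Stain an unwashed set too, since washing removes the dead cells. If cell number falls with fluorescence, you have your answer.

If the cells are present and healthy, you may simply have a narrow response that twofold dilutions can't resolve. One point on the slope won't constrain a fit, and small dosing errors there produce large scatter. Try 0, 2.5, 5, 6, 7.5, 9, 10, 12.5, 15 and 20 µg/mL in quadruplicate. Make the drug fresh, protect it from light, and keep drug and serum concentrations constant through both incubations, because serum binds it.

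For the next run, I'd use flow cytometry, collecting both floating and attached cells and measuring median fluorescence in live singlets. If you need the plate reader, use poly-D-lysine, spin at about 300 g before each gentle wash, and normalize to a nuclear stain. Include a 4 °C control to estimate surface binding, and fit only doses with viability above about 90% of vehicle.

Run labeled transferrin alongside, using a 10 minute pulse and an acid wash. If a tolerated dose blocks transferrin but spares PLGA, your particles probably enter largely without clathrin, and there may be no curve to fit. If transferrin only falls at toxic doses, move to clathrin or AP2 knockdown.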